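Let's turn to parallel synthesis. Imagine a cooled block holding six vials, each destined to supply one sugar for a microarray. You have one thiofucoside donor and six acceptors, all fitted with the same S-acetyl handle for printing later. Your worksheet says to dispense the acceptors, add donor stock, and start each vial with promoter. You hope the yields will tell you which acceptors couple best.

Now, what does the promoter see when it lands? It sees sulfur on the donor and sulfur on the handle. You think of that thioester as something for next month, but the promoter probably attacks it today. You could get next to nothing across the block and wrongly blame six perfectly good alcohols. Trading NIS and triflic acid for another thiophile may leave you just as stuck.

So rewrite the worksheet with the acceptors last. Each vial gets donor, dry dichloromethane and sieves. At minus 78, add three equivalents of silver triflate, then one equivalent of p-toluenesulfenyl chloride. Measure that one carefully, because you want none left over. Watch the color go, and check by TLC that the donor has gone too. Only now add 0.9 equivalent of acceptor. Warm to minus 20 over an hour, and quench with amine base when it is consumed.

We know this from a limited range of sugars, so try one vial and check mass and NMR. And if your activated fucose cannot survive the wait? Use an imidate, or install the sulfur afterward.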